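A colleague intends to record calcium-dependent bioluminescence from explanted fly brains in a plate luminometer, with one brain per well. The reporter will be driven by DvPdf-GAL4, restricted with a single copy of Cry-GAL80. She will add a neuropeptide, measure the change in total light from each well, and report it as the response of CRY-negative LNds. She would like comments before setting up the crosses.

The luminometer sums light from every expressing cell, so this design depends entirely on the expression pattern. In GFP-stained brains, one Cry-GAL80 copy eliminates DvPdf-GAL4 labeling from the fifth s-LNv and the CRY-positive LNd, while the PDF-positive s-LNvs stay labeled even though they are classed as CRY-positive. How much light they would contribute with her reporter is unsettled, and a well reading cannot separate their share.

She should start by adding Pdf-GAL80, which by itself removes this driver's GFP from PDF neurons. She should then image the combined genotype with a GFP reporter and a PDF co-stain, next to the driver without GAL80, at matched settings that do not saturate. Both the s-LNv cell bodies and their dorsal projections should lack GFP. The same images should confirm that the CRY-negative LNds still express, since their retention is less certain.

I recommend running the plates with that verified genotype, and treating any recording made with Cry-GAL80 alone as a mixed signal that may include PDF neurons.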